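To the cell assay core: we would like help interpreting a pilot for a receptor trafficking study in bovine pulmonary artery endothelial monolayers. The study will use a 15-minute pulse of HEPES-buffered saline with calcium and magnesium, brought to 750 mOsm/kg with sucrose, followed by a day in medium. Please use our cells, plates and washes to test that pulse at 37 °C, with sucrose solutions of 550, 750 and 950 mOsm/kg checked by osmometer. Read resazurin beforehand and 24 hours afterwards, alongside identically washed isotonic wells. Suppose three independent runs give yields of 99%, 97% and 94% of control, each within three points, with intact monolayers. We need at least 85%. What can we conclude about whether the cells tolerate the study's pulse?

Your working pulse, 750 mOsm/kg, gives 97% of control, and even the bottom of the stated range is 94%, nine points above your requirement. The harsher 950 solution gives at least 91% on the same reckoning, so the working dose is not sitting at the edge of a steep decline.

At about two and a half times normal osmolality, the cells should lose more than half their water within a minute or so. Sucrose enters very slowly, and compensating salt uptake takes minutes to tens of minutes, so the pulse imposes real shrinkage followed by some swelling on return to medium. The pilot includes both stresses, with your cells, plates and washes. A preparation error of a few percent is tiny beside the extra 200 mOsm/kg tested, and the osmometer covers that anyway.

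Could the reading miss damage? Rupture and detachment would occur within minutes to hours, and most apoptosis triggered by so brief an insult should show within a day. Regrowth could conceal some loss, but confluent endothelium divides slowly, and replacing over a tenth of the cells that quickly at every dose is unlikely. Your study also allows the same day of recovery, so this is the relevant endpoint.

Resazurin measures reducing activity, which can differ from cell number. However, hiding a failure would require survivors to raise their activity by about 15% a full day after the stimulus ended. The intact monolayers and gentle decline with dose argue against that. The baseline readings account for seeding differences, and the isotonic wells account for washing losses.

We would conclude that the cells tolerate the 15-minute, 750 mOsm/kg pulse by your criterion, and that you should proceed with it as written, without a further tolerance pilot. Keep the identically washed isotonic wells in the study, since hypertonic sucrose is expected to interrupt endocytosis and good survival does not tell you when trafficking recovers. We are highly confident in this conclusion for the cells, handling and 24-hour interval tested.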